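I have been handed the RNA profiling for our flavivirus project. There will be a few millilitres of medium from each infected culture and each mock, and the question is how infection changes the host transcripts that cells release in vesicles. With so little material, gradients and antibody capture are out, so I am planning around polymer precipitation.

Above all, I must heat the medium with RNase already in it before I precipitate anything. Otherwise virions will join the infected pellets, consuming reads and possibly bringing host RNA that no software filter could distinguish from vesicle cargo. Virions give way to heat more readily than vesicles do, which lets the enzyme reach their contents. RNase cannot enter intact particles, and heating without it leaves some viral RNA even after infectivity is gone.

My order for every tube, including mocks, will be to clarify (5,000 × g, 1 hour, 4°C), add RNase A to 1 U/mL with no detergent, and hold at 56°C for an hour. I will then spin out denatured serum protein (3,000 × g, 15 minutes, 4°C) and precipitate the supernatant. The drained pellet goes straight into strong denaturant to stop leftover enzyme.

Cargo preservation is not well quantified, so I will pilot untreated, heated and fully treated aliquots under normal containment. I want plaques and viral RT-PCR signal in the first, neither in the last, and intact vesicles that still contain RNA.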